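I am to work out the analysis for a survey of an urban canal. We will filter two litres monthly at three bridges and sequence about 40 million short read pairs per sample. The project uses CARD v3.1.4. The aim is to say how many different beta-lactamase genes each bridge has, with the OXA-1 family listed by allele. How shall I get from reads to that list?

Counting names would be easiest, but that assumes each name in the catalogue stands for a different thing. Wherever one sequence is filed both whole and in part, fragments of it match all the versions, and a tie-break decides where they land. The tally then measures the catalogue's redundancy along with the sample's diversity.

In this release, OXA-33 and OXA-140 are truncated copies of OXA-4. One canal gene could therefore enter my list several times, and any bridge carrying it would look richer than it is. Calling the whole lot OXA-1 would shrink the count but discard the evidence about which allele it is.

So I will first align every reference that attracts hits against its family. An entry lying wholly inside a longer one gets folded into it, which makes OXA-4 the candidate for those two even if it wins few reads itself. If several alleles contain an entry, all remain candidates. Next I will assemble each sample, compare complete genes with full-length references, and map reads back to look for minority alleles at the distinguishing positions. Only variants with supported sequence differences will count separately.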